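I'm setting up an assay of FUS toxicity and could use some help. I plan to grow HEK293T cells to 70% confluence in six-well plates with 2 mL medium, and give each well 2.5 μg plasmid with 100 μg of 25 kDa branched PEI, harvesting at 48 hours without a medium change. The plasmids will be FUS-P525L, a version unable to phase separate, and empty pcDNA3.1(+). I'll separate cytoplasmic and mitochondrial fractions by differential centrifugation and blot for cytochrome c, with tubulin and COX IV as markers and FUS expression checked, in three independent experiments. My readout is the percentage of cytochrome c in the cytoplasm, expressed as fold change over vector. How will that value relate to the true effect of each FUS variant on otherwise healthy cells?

Your fold change will probably sit near 1, understating any true toxicity and blurring the difference between variants. The cause is the PEI dose: 100 μg in 2 mL is 50 μg/mL and a 40:1 mass ratio to DNA, roughly ten times the usual amount or more. Over 48 hours, that much branched PEI will damage membranes and mitochondria, releasing cytochrome c and killing many cells even in vector wells. Normalizing cannot rescue this, because a high baseline leaves little room to rise, and dying cells express FUS poorly. Titrate around 2.5 to 7.5 μg PEI per well, change the medium after 4 to 6 hours, and confirm that vector wells resemble untransfected cells.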